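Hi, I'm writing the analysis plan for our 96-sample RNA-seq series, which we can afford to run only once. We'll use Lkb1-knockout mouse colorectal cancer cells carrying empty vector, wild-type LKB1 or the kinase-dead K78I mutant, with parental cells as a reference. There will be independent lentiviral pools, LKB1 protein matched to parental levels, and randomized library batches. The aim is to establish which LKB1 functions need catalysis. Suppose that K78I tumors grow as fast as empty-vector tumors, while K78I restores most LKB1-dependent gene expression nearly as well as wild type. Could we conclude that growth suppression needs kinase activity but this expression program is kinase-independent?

Let's start with the construct and see what could make K78I look like wild type. Integration effects are averaged over independent pools, library batches are randomized, and matched protein levels remove overexpression as an explanation. Any unedited cells in the knockout line would also be in the empty-vector arm, so they shouldn't produce a K78I-specific rescue.

Next, the protein binds STRAD and MO25 and meets its substrates. We're treating it as catalytically silent, but replacing the lysine that positions ATP can cripple a kinase without abolishing activity, and nothing in our design measures what remains. LKB1 activates other kinases, including AMPK and the SIKs, so a small input can be amplified. The SIKs then control transcription by phosphorylating CRTCs and class IIa HDACs. Since much of LKB1's known effect on expression runs through this catalytic route, near-complete rescue should make us suspect residual activity.

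Could the tumors rule that out? Only if growth and transcription need the same amount of activity. A weak kinase might restore expression yet fall short of restraining a tumor under nutrient stress, giving exactly our result with both functions dependent on catalysis. Transgene silencing in the mice could also erase suppression, although a working wild-type arm would make that less likely. More K78I replicates can't distinguish scaffolding from weak catalysis.

So the tumors would support a need for normal kinase activity in growth suppression, but calling the expression program kinase-independent carries a serious risk of being wrong. Before spending our only run, we should reassign some samples to a mechanistically different dead mutant, such as D194A, which removes the magnesium-binding aspartate, at matched levels and with STRAD binding intact. We should also compare AMPK and SIK activation-loop phosphorylation across all the lines, including under energy stress. We can argue for kinase independence if the program is restored by both mutants while phosphorylation stays at empty-vector levels.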